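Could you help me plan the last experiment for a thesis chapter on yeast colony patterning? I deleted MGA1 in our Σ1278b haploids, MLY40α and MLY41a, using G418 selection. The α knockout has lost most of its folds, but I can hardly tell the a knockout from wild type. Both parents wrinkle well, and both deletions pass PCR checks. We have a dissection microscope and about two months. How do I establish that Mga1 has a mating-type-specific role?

Most people would first make more transformants and compare each with its own parent. That would probably reproduce the difference without explaining it. MLY40α has a 1216G>T change in RIM15, creating a stop at codon 406 and removing the kinase domain, whereas MLY41a is intact. The defect is barely visible until a deletion such as mga1Δ or tpk2Δ is added, so your α knockout is probably a double mutant.

1. Sequence RIM15 in both parents and both knockouts. Check any genome data you have for other stops and frameshifts.
2. Base your claim about MGA1 alone on a verified RIM15⁺ background. This matters most, and your MATa pair should already provide it. For an α version, repair or cross out the stop and confirm by sequencing.
3. Cross the MATa knockout to a MATα rim15Δ strain of the same lineage, marked with nourseothricin resistance.
4. Dissect tetrads and determine markers and mating types. Keep several wild-type, mga1Δ, rim15Δ and double-mutant segregants of each mating type.
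5. Grow them together on yeast extract and peptone agar with 0.5% glucose, and score coded plates on day six.
6. Compare haploids within each mating type. MATα colonies are somewhat plainer whatever their RIM15 allele, and diploids are too smooth to be useful.
7. Subtract each mutant's score from the wild-type score. A double-mutant loss greater than the two single losses combined indicates synergy, although ordinal scores make this approximate.
8. Restore RIM15 in the double mutant, which should bring back the mild mga1Δ appearance.

Expect double mutants to keep some structure, and the full RIM15 deletion to be somewhat stronger than the stop. The evidence for this interaction is qualitative, so your cross is a worthwhile check. If severe smoothing follows the double genotype in both mating types, the chapter should describe a genetic interaction with RIM15.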